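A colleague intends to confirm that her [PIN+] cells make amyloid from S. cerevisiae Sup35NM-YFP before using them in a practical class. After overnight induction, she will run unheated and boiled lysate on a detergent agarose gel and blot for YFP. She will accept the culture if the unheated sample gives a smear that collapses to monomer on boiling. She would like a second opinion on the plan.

The thing to check in a plan like this is whether the construct can be expected to give that pattern. Some amyloids do not. When YFP fusions of Ogataea methanolica Sup35 are expressed in baker's yeast, their polymers partly withstand boiling, and those of the N domain do not enter the gel until boiled. Her criterion would reject them. With an unfamiliar prion domain, I would therefore ask her to look for polymers in either lane without insisting on collapse.

Her protein, however, is Sup35NM from S. cerevisiae. Its polymers are known to enter agarose unheated and to dissolve when boiled in SDS, so conventional scoring is correct. The routine procedure will serve.

1. Lyse the induced cells and clear the lysate for 10 minutes at 1,600 g, which removes debris while leaving polymers to be loaded.
2. Adjust the supernatant to 1% SDS and 50 mM DTT in Tris-acetate-EDTA containing glycerol.
3. Keep one portion at room temperature for 7 minutes, and boil a second for the same time.
4. Load equal amounts on a 1.8% agarose gel containing 0.1% SDS. Alongside them, run a verified heat-sensitive amyloid sample, treated in both ways, to show that detection and heating worked.
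5. Transfer the proteins and probe for YFP.
6. Score the culture as positive if a broad, slowly migrating smear appears in the unheated lane and gives way to monomer in the boiled lane.

For this fusion, losing the smear on boiling is the expected confirmation. If smears persist in both her sample and the control, she should check the heating step and repeat it. If her unheated lane contains only monomer while the control behaves properly, she can report that the culture has no detectable polymers.

I approve the plan, and she should run and score it as proposed.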